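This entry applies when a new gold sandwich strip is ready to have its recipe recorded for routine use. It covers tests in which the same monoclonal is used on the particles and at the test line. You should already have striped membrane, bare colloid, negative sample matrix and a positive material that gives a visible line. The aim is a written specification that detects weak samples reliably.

1. Determine the least antibody that keeps gold at optical density (OD) 1 near an A540/A620 of 3 after salt addition. This establishes stability only.
2. Coat at 0.5, 1, 1.5 and 2 times that level, block, wash and record spectra, because low coatings can aggregate.
3. Try every coating at OD 0.5, 1, 2, 4, 6 and 8 in one fixed volume. Never skip the low settings. Surplus antibody per particle or conjugate per strip can apparently take up the sites needed for capture, even on multivalent viruses and after washing.
4. Keep the high settings too. Although some tests are best around OD 0.5, others strengthen until background restricts them to 4–6.
5. Run duplicate blanks and weak positives in matrix. Blanks expose background, and scarce antigen should be the most easily masked.
6. Adopt the darkest stable condition whose blanks are clean. If it is an outermost setting, test beyond it, since the optimum may lie there.
7. Verify the detection limit with replicate dilutions. Outcomes differ from lab to lab, so confirm the benefit here.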